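Protein purifiers take it for granted that a sample is safest kept cold and spun clear. Yet when particles of the immune protein BAFF bind the soluble receptor atacicept, chilling precipitates the complex, for reasons still unexplained. Keeping just the clear liquid loses almost the entire product.

Microbiologists similarly trust picked colonies to represent a plate. With Campylobacter from chicken gut, abundant types can go unpicked, possibly because they spread or grow differently, and extra picks don't cure the bias. Both routines collect only what takes a convenient form.

Exercise.

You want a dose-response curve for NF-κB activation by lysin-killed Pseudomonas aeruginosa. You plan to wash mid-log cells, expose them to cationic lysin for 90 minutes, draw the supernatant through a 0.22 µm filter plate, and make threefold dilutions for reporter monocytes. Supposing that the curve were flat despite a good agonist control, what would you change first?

Solution. This protocol also collects by form, and scaling up a selective collection goes on excluding the same things. The filtrate is equivalent to the clear liquid or the picked colonies, while the stimulus may be sitting in the used filter plate. More bacteria, like more picks, would leave the bias in place, and you would still underrate the material's potency.

Change the filtration first, since it can flatten this response completely, possibly by retaining aggregates of lysin and bacterial components. Make the dilutions from resuspended, unfiltered supernatant. Establish sterility by spreading 100 µL on agar with the lysin neutralized, accepting only preparations with no colonies after overnight incubation at 37°C. Add 20 µL to 180 µL containing about 50,000 monocytes and suitable antibiotics, and run a filtered series from the same tube only to show what the membrane costs.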